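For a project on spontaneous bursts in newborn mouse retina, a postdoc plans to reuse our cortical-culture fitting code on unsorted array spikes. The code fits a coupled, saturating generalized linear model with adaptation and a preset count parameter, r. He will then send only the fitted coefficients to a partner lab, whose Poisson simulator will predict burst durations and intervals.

He should send the negative-binomial sampler and r too, so that simulation matches fitting. In cortical-culture models, that sampler's noise ends bursts sooner. Poisson draws give frequent, extended bursts, while a Poisson refit bursts very seldom. Whether this carries over to retina isn't established. If the partners need Poisson, he should run the same fit freely under each sampler across several seeds, with identical burst detection. If durations or intervals differ beyond the spread among seeds, he should have them install the original sampler.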